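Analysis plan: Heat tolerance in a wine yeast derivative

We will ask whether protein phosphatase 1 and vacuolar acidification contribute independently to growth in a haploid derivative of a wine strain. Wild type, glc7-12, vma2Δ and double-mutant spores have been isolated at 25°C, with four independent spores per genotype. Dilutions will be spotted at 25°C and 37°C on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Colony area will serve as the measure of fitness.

We will not assume that glc7-12 has zero fitness at 37°C. This medium can suppress the allele, so we predict clear growth of the single mutant and very poor growth of the double. Excluding growing glc7-12 spores as revertants would discard the controls that make an interaction measurable.

Because support for suppression is qualitative and may not extend to this background, we will first spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C on buffered plates alone will count as suppression. Growth on both will prompt strain and incubator checks. Poor growth at pH 7.5 will confirm the vma phenotype.

All four genotypes will then share each pH 5 plate. Fitness, W, will be mean colony area divided by that of wild type, and the interaction score will be W(double) − W(glc7-12) × W(vma2Δ). Consistently negative scores across independent spores will indicate a negative interaction. If either single mutant fails to grow, we will report the interaction as unmeasurable at that temperature.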